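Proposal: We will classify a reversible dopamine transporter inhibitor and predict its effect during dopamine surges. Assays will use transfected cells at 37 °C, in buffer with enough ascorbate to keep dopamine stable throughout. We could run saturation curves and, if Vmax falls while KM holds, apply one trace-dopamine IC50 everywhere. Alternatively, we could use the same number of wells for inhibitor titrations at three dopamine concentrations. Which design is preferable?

Review: Dopamine oxidation is the customary objection, and your buffer already answers it.

My concern is the extrapolation from sparse to abundant substrate on the strength of an undetected change. Supplying substrate makes a carrier gather in whichever state precedes its slowest transition. A ligand partial to that state then becomes more effective, while the telltale reduction in KM can be lost in the noise of suppressed uptake.

In the related serotonin transporter, the enriched state faces inward, and an apparently noncompetitive inhibitor can gain about threefold in potency. If your system behaves similarly, the first design would underpredict blockade during the very surges you care about. This is only a suspicion. The evidence for that magnitude is thin, and the dopamine transporter's ion coupling and limiting step need not be the same.

I recommend the second design, because falling Vmax with a stable-looking KM cannot certify a single IC50. Determine control KM, then run complete titrations simultaneously at about one twentieth of it, at KM, and at five times KM. Hold preincubation constant and confirm linear uptake at each level. Report the ratio of low-dopamine to high-dopamine IC50 with confidence limits. Pure noncompetitive inhibition should give 1, whereas a ratio reliably above 1 would point to an uncompetitive preference. Assign the mechanism after that, and base the surge prediction on the curve nearest the expected dopamine concentration.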